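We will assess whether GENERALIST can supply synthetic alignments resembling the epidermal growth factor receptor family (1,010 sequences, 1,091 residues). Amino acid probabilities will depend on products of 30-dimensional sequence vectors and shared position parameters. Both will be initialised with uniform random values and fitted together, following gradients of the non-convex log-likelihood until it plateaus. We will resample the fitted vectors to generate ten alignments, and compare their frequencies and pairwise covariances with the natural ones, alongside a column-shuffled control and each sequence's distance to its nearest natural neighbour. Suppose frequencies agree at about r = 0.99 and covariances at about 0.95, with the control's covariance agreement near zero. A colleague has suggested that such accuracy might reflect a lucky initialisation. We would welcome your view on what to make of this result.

The likelihood is non-convex, so different starts can give different parameters, and the ten alignments, which share one fit, do not test this. However, much of that variation is harmless, because rotating the sequence vectors and making the compensating change in the position parameters leaves every probability unchanged.

For luck to explain the accuracy, typical starts would have to stall at much poorer fits. That is unlikely here. The model is essentially a low-rank factorisation with hundreds of thousands of randomly initialised parameters, and gradient fitting of such models generally recovers the same dominant patterns of variation. Those patterns account for most of the frequencies and covariances. Moreover, agreement is measured directly on the generated sequences, so it holds for these alignments whatever another run might produce.

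The shuffled control preserves frequencies but loses covariance agreement, showing that 0.95 reflects more than column composition. The planned nearest-neighbour distances will describe how novel the sequences are.

I would accept the result: GENERALIST supplies alignments that closely reproduce this family's frequencies and pairwise covariances.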